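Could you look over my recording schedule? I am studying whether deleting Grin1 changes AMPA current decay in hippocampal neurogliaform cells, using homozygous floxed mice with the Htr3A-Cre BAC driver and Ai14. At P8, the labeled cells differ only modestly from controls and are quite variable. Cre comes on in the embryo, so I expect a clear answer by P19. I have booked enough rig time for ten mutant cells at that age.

Book about 40 recordings if you want ten null cells. Despite its early onset, this driver abolishes synaptic NMDA current in only around a quarter of labeled cells, and half keep NMDA/AMPA ratios above 1. Expect the same mixture at P19, where pooling could halve your effect.

1. Classify every cell. Under GABA receptor block, take the AMPA peak at −70 mV. Add an AMPA antagonist, keep the stimulus fixed, and take the NMDA peak at +50 mV. Calculate NMDA/AMPA and verify several cells with AP5.

2. Draw your boundary at the lowest ratio among P19 controls of the same lineage. Look at raw NMDA amplitudes as well, since enlarged AMPA currents also reduce ratios.

3. Graph decay against ratio, and summarize cells on either side separately.

4. Keep the high-ratio cells and patch some unlabeled neurogliaform neighbors. If only low-ratio cells differ from wild type, the change is probably cell autonomous. If all groups shift, suspect the network.

These yields are provisional, so revise the booking after your first litters.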